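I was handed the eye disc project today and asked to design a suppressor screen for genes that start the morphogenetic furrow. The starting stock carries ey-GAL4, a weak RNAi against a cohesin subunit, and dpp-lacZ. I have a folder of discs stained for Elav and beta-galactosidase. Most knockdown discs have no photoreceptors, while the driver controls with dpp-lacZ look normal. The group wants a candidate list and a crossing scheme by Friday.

I should score this knockdown without dpp-lacZ before choosing any candidates. The screen assumes that initiation fails, yet every image comes from a reporter carrier. In weakened tissue, dpp-lacZ can make a slow furrow look like one that never started. Our controls cannot exclude that, since healthy discs may absorb the disturbance. I could spend months collecting suppressors of a reporter interaction.

So Friday's scheme will begin with driver alone, driver plus reporter, driver plus RNAi, and driver plus both, as siblings at one temperature. Using Elav and morphology, I'll record furrow frequency, eye field area, and the Elav-positive fraction of that area.

If posterior medial photoreceptors appear once the reporter is gone, initiation occurs and the screen should target progression. I'll then treat the reporter chromosome as a modifier, without assuming why. To choose pathways, I'll stain reporter-free discs for phospho-Mad, and I'll confirm the phenotype with a second RNAi and a rescue transgene. The reporter stays only if severity matches with and without it in a knockdown that could still get worse.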